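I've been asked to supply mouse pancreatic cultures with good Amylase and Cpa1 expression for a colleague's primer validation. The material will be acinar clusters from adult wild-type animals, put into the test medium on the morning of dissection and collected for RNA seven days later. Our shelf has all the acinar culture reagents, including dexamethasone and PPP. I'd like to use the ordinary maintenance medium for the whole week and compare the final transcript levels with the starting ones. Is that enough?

The time to schedule a change of recipe is when acinar cells have been expanded into duct-like organoids and must regain enzyme expression. Those cultures get 10 µM dexamethasone and 0.2 µM PPP for four days, then four days without, because leaving the drugs in prevents the strong late rise in Amylase and Cpa1 mRNA.

My clusters go in on the day they leave the mouse. They will still be acinar, with no expansion phase to reverse. A single maintenance medium containing neither drug preserves that identity for at least seven days, which covers this job. There is no induction to start and nothing to withdraw. I also have no reason to add the drugs as a boost, since they lower some acinar markers in fresh acini.

So the week is straightforward.

1. I'll prepare EGF-free Advanced DMEM/F12 with B-27, HEPES and GlutaMAX. Into it go nicotinamide and N-acetylcysteine at 1 mM each, DAPT at 5 µM, CHIR-99021 at 4 µM, CP-673451 at 0.25 µM, and JNK-IN-8, IDE1, DMH1 and tofacitinib at 2 µM each.
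2. I'll complete the maintenance medium with 10 µM Y-27632.
3. On isolation day, I'll reserve part of each preparation for starting RNA and plate the remainder as clusters, keeping the animals separate.
4. Every feed will use the same formulation, with all supplements present until collection. Day 4 needs no special handling.
5. On day 7, I'll extract RNA and compare Amylase and Cpa1 with the starting sample from the same animal. Pancreatic material is rich in RNase, so I'll lyse quickly and check RNA integrity before handing anything over.

That comparison will tell my colleague how much expression the samples have retained, which is all the primer work requires. I'm going with one maintenance medium for all seven days.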